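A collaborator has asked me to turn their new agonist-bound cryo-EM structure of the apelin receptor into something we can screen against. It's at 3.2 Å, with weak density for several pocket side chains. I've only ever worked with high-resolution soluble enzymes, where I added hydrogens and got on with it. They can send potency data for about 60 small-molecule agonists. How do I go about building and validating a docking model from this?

Build a small ensemble of pockets consistent with the map, and let the 60 agonists choose among them. At 3.2 Å, weak side chains and the ligand pose are partly interpretation.

1. Ask for the sharpened map, half maps, local resolution, assay details and any inactive compounds. Inspect the pocket in Coot or ISOLDE, marking uncertain residues, and compare other apelin receptor structures.

2. Prepare the receptor. Remove the G protein and other partners, complete missing side chains, and check disulfides and engineered mutations. Assign protonation at pH 7.4, optimize hydrogen bonds, and minimize with the ligand present, limiting heavy-atom movement to about 0.3 Å RMSD.

3. Generate 20 to 50 models by sampling uncertain rotamers and running induced-fit docking with three or four diverse, potent agonists. Reject any whose protein atoms contradict clear density. If you can't benchmark them all, cluster each agonist's complexes on interaction fingerprints, starting at a Jaccard distance of 0.6, and keep each cluster's best scorer, including singletons. If the bound agonist is a peptide, this step matters more, and small-molecule complexes are your best guide to placing the box.

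4. Redock the bound agonist into the starting structure if it's a small molecule, aiming for about 2 Å and a good fit to density. This is only a sanity check, so don't filter refined models on pose. Screening uses the empty pocket, and one shaped around a flipped pose or a missing canonical contact can sometimes enrich best, while a near-native one can lose to the starting structure.

5. Split the actives by scaffold, holding back a third and excluding the induced-fit ligands from evaluation. Add about 50 decoys per active, matched for size, logP and charge.

6. Select two to four models on logAUC and chemotype coverage, with the starting structure as a candidate. Break ties on consistent poses within each series and agreement with SAR and published mutagenesis. Merge by best per-model rank and test once on the held-out set. I'd be encouraged by fivefold enrichment in the top 5% across several chemotypes.

Don't tune for correlation with EC50, which also reflects efficacy and receptor reserve. Docking into an active state won't guarantee agonism either, so arrange a functional assay with a parental-cell counterscreen.

If nothing enriches, try several 100 ns membrane simulations, retaining the G protein or restraining the intracellular face, and test clustered snapshots. Failing that, screen by shape or pharmacophore and use docking to filter poses.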